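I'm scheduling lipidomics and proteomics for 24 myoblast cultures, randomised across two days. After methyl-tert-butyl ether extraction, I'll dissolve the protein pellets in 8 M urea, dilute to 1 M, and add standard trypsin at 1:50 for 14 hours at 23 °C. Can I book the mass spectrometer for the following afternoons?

Urea usually raises fears of carbamylation, but that is chiefly a problem with heating, and your digest stays cool.

Solvent-precipitated protein also brings to mind enzymes being shut out of dense material. When protein remains aggregated on silica beads, heat-stable trypsin at 60 °C for 40–60 minutes identifies about a quarter more proteins than your overnight conditions, probably through better access. The overnight digest's fewer missed cleavages conceal that loss.

Such exclusion requires the aggregate to persist until the enzyme arrives. Yours will already be dissolved, and overnight digestion works well on urea-dissolved pellets. Go ahead and book. Reduce and alkylate as usual, dilute to 1 M, add trypsin at six in the evening, then acidify at eight and desalt for the afternoon run.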